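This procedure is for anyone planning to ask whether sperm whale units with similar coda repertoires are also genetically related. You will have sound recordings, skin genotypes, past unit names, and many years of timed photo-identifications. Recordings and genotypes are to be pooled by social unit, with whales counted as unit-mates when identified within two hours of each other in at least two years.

1. Keep past names before pooling anything. The rule disregards time apart, so it can conceal a merger or subdivision.
2. Compare yearly same-day sighting rates within and between previously named groups, excluding mother–calf pairs. Much lower rates between them expose a gap, though whether that reflects separation or incomplete photography remains unsettled.
3. Date mergers and label persistent subsets, so that recordings stay traceable to the groups present.
4. Analyse both pooled and split. One related, merging pair can drive a weak kinship–association trend and might affect your coda comparison too, so repeat between-unit tests without that pair.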